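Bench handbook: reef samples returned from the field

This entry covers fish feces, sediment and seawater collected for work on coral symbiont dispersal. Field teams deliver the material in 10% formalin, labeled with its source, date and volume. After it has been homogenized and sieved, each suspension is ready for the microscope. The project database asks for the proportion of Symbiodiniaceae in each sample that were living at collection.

1. Use the preserved suspension, because symbionts fixed alive reportedly still exclude trypan blue, while previously dead ones absorb it.
2. Combine three volumes with two of 0.4% trypan blue for five minutes. Exclusion is reported only for brief staining.
3. Count golden-brown and blue symbionts, and enter brown/(brown + blue) as the fraction alive at fixation. Shape alone would pass intact dead cells as living.
4. Run healthy and heat-killed controls, fixed and stored alike, because validation is sparse. Substitute intactness only if their colors fail to separate.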